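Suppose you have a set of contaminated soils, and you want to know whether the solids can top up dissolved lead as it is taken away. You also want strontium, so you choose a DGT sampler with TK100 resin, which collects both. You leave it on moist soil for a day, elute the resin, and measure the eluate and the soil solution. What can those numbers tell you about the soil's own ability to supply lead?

On their own, they give you an upper bound. The usual interpretation assumes that a sampler only removes metal. TK100 also releases protons, and acid frees sorbed lead. Expect readings perhaps three to ten times those from Chelex resin, with the greatest excess likely in weakly buffered soil. Even calcareous soil can be affected.

So the first step matters most. Use Chelex for lead, and if you need TK100 too, deploy both under identical conditions.

Second, find the bound mass, M = ce(Vlayer + Veluate)/fe. Here ce is the eluate concentration, the volumes are those of the binding layer and eluate, and fe is the recovery for that resin and eluate fraction.

Third, calculate cDGT = MΔg/(DAt), where Δg is the diffusion layer thickness, D the diffusion coefficient, A the window area and t the time. Divide by the soil solution concentration to get R.

Fourth, compare the resins. When TK100 is clearly higher, believe Chelex. An R around 0.2 means limited resupply. An R above 1, barring measurement error, means lead was mobilized, but staying below 1 does not clear the sampler. Nor do tidy replicates.

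Fifth, if you have no Chelex measurement, report the upper bound and resist correcting it, because the factor depends on the soil.

Sixth, test the cause. Acidification is our best explanation, from limited evidence, so compare pH at the sampler face with the bulk soil, and measure acid buffering.

Why keep TK100 at all? Chelex reads far too low for strontium, probably because competing cations displace it. TK100 can predict plant strontium isotope ratios, though not plant concentrations. Lead isotope ratios also appear to escape the bias, but recheck that the resins agree where lead sources are mixed. And remember that clean soil may yield too little lead to quantify in a day.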